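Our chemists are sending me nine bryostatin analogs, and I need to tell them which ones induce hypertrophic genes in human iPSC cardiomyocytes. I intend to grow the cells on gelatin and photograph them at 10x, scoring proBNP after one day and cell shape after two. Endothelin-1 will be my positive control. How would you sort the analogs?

Most people would confirm that endothelin-1 worked and then discard every analog that resembles vehicle. That can throw away real actives, because in these cultures NPPA or NPPB can increase some two- to fivefold without altering cell shape or the proBNP-positive share. Seeing a strong control does not show that you can see a moderate response.

Collect RNA after 24 hours with each analog, vehicle and endothelin-1, using independent differentiations. Run qPCR for both genes, as an analog may induce just one. Base your report to the chemists on those results.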